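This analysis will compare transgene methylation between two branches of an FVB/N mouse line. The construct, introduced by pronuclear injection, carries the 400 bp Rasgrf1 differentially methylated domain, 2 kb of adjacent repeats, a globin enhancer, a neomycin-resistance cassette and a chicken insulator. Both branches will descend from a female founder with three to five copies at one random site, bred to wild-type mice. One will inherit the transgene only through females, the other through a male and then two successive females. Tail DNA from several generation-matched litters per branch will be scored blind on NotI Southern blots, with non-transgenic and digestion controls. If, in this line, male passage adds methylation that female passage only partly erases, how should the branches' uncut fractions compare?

The branch that passed through a male should show the larger uncut fraction, even after two successive female transmissions. The female-only branch should give mostly cut fragments, or at least a lower uncut baseline.

NotI is blocked by CpG methylation in its recognition site, so the uncut share of transgene signal reports methylation there. Male passage raises that share, and each subsequent female passage removes only part of the gain. The scored animals in both branches will have inherited the transgene from their mothers, so a remaining difference reflects earlier transmission history. Its size will depend on how much each female passage erases.

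A single random insertion raises the question of whether flanking DNA or the copy arrangement is responsible. Both branches, however, inherit the same array at the same site on the same inbred background, so neither feature differs between them. The site may help make such memory possible, which would matter for a claim about the construct at any location. The question here concerns this line, and the comparison answers it directly.

Uncut signal will be divided by total transgene signal in each lane and compared using litters as the replicates. Non-transgenic DNA will identify endogenous bands, and digestion controls will exclude incomplete cutting. A consistently higher fraction in the male-passage branch will be read as incomplete erasure of paternally acquired methylation in this line.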